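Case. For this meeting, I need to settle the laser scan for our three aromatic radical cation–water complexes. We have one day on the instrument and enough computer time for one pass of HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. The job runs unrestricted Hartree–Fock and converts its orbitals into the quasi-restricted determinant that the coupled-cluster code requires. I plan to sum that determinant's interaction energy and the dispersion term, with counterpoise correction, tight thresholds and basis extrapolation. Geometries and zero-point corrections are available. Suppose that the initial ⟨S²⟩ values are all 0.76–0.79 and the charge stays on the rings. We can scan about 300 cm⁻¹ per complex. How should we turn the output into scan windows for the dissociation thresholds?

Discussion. Let's see what could move a threshold by 150 cm⁻¹, since that is all the margin we have. Basis error and local truncation are already addressed. The charge stays on the rings, so the fragments are well defined, and those spin values argue against a badly contaminated unrestricted solution.

But the spin values describe the unrestricted determinant, and you plan to use the energy of a different one. The quasi-restricted determinant is assembled from those orbitals without being reoptimised. That raises its energy, and the penalty need not be equal in the complex and the bare cation. Any difference goes straight into the binding energy, looking exactly like real attraction or repulsion. Full coupled cluster would largely repair it through single excitations and correlation within the fragments, but adding only dispersion does not. Even mild spin polarisation can be worth several millihartrees, and our margin is about 0.7 millihartree. Tight thresholds and smooth basis convergence would be equally reassuring whether this error were present or absent.

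It may largely cancel, since water could barely disturb the ring's spin distribution. Fortunately, the job already produces the unrestricted energies, so subtracting the two counterpoise-corrected interaction energies measures the mismatch without another pass. If they agree, the choice is harmless. If they differ, I would trust the self-consistent one more, given the modest contamination.

That leaves the missing correlation correction to electrostatics. Hartree–Fock is known to overestimate water's dipole, so either version could overbind, and their agreement would not exclude that. The error should be broadly similar across three related complexes, which lets the first measurement help with the others. I am fairly confident about the choice of reference, but only moderately confident that any uncalibrated window will contain its threshold.

I would add the dispersion term to the unrestricted interaction energy, include monomer deformation and zero-point corrections, and convert to a positive dissociation energy. Scan 150 cm⁻¹ either side of that value, starting with the complex whose two estimates agree best, then shift the remaining windows by its observed offset.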